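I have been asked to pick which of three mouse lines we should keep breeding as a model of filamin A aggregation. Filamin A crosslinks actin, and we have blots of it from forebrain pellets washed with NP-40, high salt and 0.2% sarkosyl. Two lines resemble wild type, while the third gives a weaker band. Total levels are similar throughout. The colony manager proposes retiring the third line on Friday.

That could discard our best model. These washes leave actin behind, so the band may mostly be working filamin, whose loss could hide a rise in scarce aggregates. Before ranking lines, I need a harsher preparation using Triton, dense sucrose, salt with DNase, and two 0.5% sarkosyl washes. I will adjust it on pilot tissue until actin is undetectable in the pellet while a known aggregate remains, then compare filamin in those pellets. Meanwhile, all three lines stay, because the weakest band could belong to the line with the most aggregation.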